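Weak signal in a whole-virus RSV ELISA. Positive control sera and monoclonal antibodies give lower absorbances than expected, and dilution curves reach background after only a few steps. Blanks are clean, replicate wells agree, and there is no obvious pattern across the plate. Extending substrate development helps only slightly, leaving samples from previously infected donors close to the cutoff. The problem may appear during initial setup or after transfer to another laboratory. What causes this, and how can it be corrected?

The likeliest cause is too little RSV antigen on the plate, since both sera and monoclonals are weak. Consider these in order:

- The virus preparation may be antigen-poor. Much RSV stays cell-associated, and serum proteins in crude harvests compete for the plastic. Use a low-serum harvest, partially purified virus or infected-cell lysate, with matching mock antigen. Infectious titre is a poor guide to antigen content.
- Coating may be inefficient or damage epitopes. Use high-binding plates and titrate purified antigen over roughly 0.5 to 10 µg/mL in PBS. Overnight at 4°C usually suits lab strains, but some unfixed clinical isolates lose prefusion F in the cold, so for an untested isolate try one to two hours at 20°C and use the plate immediately. Avoid heating and repeated thawing, especially if prefusion-specific antibodies are worst affected.
- Detection may be weak. Check conjugate specificity, retitrate it, use fresh substrate at room temperature, and keep azide out of HRP diluents.

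One plate can separate these. Compare dilutions of your antigen with a proven lot or recombinant F at 1 µg/mL, and include wells coated directly with IgG of the appropriate species. Weak IgG wells implicate detection, whereas strong reference antigen wells implicate your preparation. Cold damage is less certain for plate-bound virus, so with an isolate, check whether cold coating lowers prefusion signal (AM22) relative to total F (palivizumab).

If direct coating remains poor, capture the antigen with an anti-F antibody that your conjugate won't recognise, or use recombinant F if F-specific responses are sufficient. Re-establish the cutoff after any change, and when transferring the assay, send the same antigen lot, plates and control sera with the protocol.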